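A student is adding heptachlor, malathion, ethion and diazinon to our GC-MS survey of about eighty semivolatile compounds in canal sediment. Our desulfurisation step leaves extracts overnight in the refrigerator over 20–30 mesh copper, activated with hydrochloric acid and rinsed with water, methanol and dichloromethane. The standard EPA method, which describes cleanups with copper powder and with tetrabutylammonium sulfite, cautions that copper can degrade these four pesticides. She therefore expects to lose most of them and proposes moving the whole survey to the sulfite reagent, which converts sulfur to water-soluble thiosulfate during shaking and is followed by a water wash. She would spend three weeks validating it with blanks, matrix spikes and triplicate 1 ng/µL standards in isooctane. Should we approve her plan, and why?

Her plan rests on the assumption that your copper behaves like the copper in the method, so that is the first thing to examine. The caution accompanies a procedure using powder. Your 20–30 mesh granules are roughly 0.6 to 0.85 mm across, which gives them ten or more times less surface per gram than a fine powder. Degradation happens at that surface, and you also work in the cold, which should slow it further.

Could the warning still apply? Overnight contact is much longer than a brief shake, and acid activation exposes reactive metal, so some loss is a real risk, particularly for the sulfur-containing phosphates malathion and ethion. But removing sulfur successfully does not show that your copper destroys pesticides, because elemental sulfur reacts with copper exceptionally readily. The stated facts do not establish that she will lose most of any of the four.

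Might switching be harmless insurance anyway? Not for a survey of eighty compounds. The water wash could remove the more polar or acidic analytes, and tetrabutylammonium carried into a hot inlet can give tributylamine and interfere with GC-MS. You would also break continuity with your existing results. Her validation could reveal the analytical problems, but even a flawless three weeks would not tell you whether the change was needed, because it never tests your present cleanup.

That missing comparison takes about two days. She can put her triplicate 1 ng/µL standards over your usual granules overnight in the refrigerator, in the solvent your extracts are normally in, beside identical vials without copper. She should include the same paired comparison with a spiked, sulfur-rich canal extract, since sulfide coating and matrix could shift recovery either way. I think it more likely than not that recoveries will be usable, though I am less sure of that than of the value of checking.

So do not approve the switch yet. Run that test and keep the copper if all four meet your recovery limits. If any fails, validate sulfite on a separate aliquot for those compounds only.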